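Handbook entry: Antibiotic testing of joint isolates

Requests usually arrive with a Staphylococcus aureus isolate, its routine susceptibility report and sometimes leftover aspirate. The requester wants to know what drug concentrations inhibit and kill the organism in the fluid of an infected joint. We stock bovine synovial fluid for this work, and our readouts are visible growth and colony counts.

These readouts come from bacteria that gather into progressively larger aggregates during incubation. Shaken cultures reach 5–30 µm at about 6 hours and contain visible clumps by about 9. Both forms occur in joints and may respond differently, so an arbitrary dosing time tests an unknown size.

1. **Decide which size to model.** Check the whole aspirate by eye, because small aliquots can miss clumps. Measure widest spans on SYTO 9 confocal images. With no aspirate, take 5–30 µm as the microscopic target. This range has limited support and is not a clinical limit.
2. **Pilot every isolate and fluid lot.** Incubate about 10^5 CFU/ml in the final vessel at 37°C and 200 rpm, imaging at 6 hours and on either side. Experience elsewhere is mixed, with some setups clumping in 1–2 hours.
3. **Dose when the size is right.** For microscopic aggregates, most cells must be in range with no visible clumps. If clumps appear, restart and dose earlier. For the larger form, wait until you see it. Add an equal volume of double-strength drug in synovial fluid straight into the well to limit disturbance. Never define readiness by poor killing, which presupposes the result.
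4. **Count companion wells at dosing.** Intact aggregates cause undercounts, so give them 5 minutes in a sonic bath and 30 minutes in proteinase K (100 µg/ml, 37°C). Confirm breakup by Gram stain and cross-check against a resazurin standard curve.
5. **Run three conditions at matched loads.** Broth gives the baseline, synovial fluid dosed at inoculation represents prophylaxis, and preformed aggregates represent treatment.
6. **Read at 24 hours.** Spin the plates down for the MIC. Repeat the dispersal before plating, and calculate 99.9% killing from the count at dosing.

Test both sizes before making general statements about a drug. Do not use this schedule for biofilm attached to implants.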